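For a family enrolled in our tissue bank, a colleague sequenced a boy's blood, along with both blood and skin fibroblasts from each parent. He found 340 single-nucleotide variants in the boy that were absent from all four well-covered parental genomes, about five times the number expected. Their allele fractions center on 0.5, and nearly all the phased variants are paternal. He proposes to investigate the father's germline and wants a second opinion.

Treating absence from the parents as proof of a new mutation is standard, but it can fail when only their blood is sequenced. A blood clone lacking a chromosome segment makes inherited variants there appear new. Here, though, the variants are also missing from parental fibroblasts, which would have retained them, so the standard reading holds.

He should proceed. After confirming that the paternal share significantly exceeds the normal 77% or so, he should examine mutational signatures, ask about chemotherapy before conception and check the father for biallelic DNA repair defects.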